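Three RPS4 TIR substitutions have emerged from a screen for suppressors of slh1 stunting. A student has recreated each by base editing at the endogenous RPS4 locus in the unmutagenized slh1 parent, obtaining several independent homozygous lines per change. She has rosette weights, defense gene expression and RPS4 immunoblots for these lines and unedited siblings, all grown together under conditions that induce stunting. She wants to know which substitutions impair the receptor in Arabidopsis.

Most people would compare edited plants with their siblings, and that is right here. The phenotype reflects a receptor's activity, abundance and context. When a receptor pair is overexpressed in tobacco, death can persist despite TIR damage, so the isolated domain needs testing too. These receptors, however, are expressed from their own locus in the plant of interest. It follows that no transient overexpression stands between mutation and phenotype. Call a substitution impairing if independent lines grow larger and express defense genes less, and use the blots to distinguish poor accumulation from defective signaling.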